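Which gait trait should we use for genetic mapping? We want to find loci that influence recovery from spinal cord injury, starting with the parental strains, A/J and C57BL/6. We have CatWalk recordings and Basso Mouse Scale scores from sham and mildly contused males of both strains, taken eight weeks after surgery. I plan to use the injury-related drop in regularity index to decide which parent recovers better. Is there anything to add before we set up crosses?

**Best answer:** That trait could rank your parents backwards. Uninjured A/J mice already look impaired on CatWalk, with a regularity index near 50%, abnormal print positions and short strides. A mild contusion may barely move these measures, so A/J can appear resistant even while recovering worse in the open field. Comparing them with the usual 95–100% norm would instead blame the injury for their natural gait.

I would proceed as follows.

1. Choose readouts separately for each parent, which matters more than anything else here. For A/J, make girdle support primary and four-paw support secondary. For C57BL/6, consider increased print position and wider hindpaw base of support.
2. Compute each support value as 100 × time on that paw combination / total time analyzed. Girdle support is time on just the two forepaws or just the two hindpaws. It can reveal redistributed weight despite irregular step order.
3. Average at least three uninterrupted crossings for each animal, all with plantar stepping.
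4. Treat your recordings as a pilot, and demote any measure on which shams resemble their injured counterparts. For confirmation, allow about 16 × (SD/difference)² mice per group, using your own estimates. This gives 80% power at two-sided α = 0.05.
5. Test injured mice against concurrent shams of their own strain. Use two-sided tests, since you should not presume which way support shifts.
6. Repeat the analysis with speed as a covariate, because slower mice spend longer on multiple paws.
7. Compare the outcome with your Basso scores. If an open-field deficit persists while a gait measure shows nothing, suspect that measure.

These suggestions rest on limited evidence from young adult males at eight weeks, so confirm them in your colony. Offspring may also inherit different baseline gaits. Examine uninjured offspring before fixing a trait, or you risk mapping walking style instead of recovery.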